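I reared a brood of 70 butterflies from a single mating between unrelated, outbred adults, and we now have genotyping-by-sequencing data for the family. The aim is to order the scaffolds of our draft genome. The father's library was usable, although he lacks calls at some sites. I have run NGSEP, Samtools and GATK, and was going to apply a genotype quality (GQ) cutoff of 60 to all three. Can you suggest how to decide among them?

In a full-sib brood, the expected fraction of heterozygotes at an autosomal SNP is zero, one half or one. That gives you a benchmark even where the father is missing. Sites with just a few heterozygotes are usually monomorphic sites miscalled, which GQ 60 may let through and a comparison of shared, segregating markers would overlook.

Set aside sex-linked sites, repeats, fixed alternative sites, and unrelated or badly sequenced individuals. Filter each whole file at several GQ values, since the scales differ, keeping sites at least 80% called. Among called butterflies, find the heterozygous fraction (Ho) and the minor allele's share of all allele copies (MAF).

Your key tally is every minor-allele call at sites with Ho below 0.2. Keep a second tally for Ho 0.2–0.8, counting minor-allele homozygotes and inconsistent parents if MAF is at most 0.37, or homozygous parents if it is higher. Above Ho 0.8, separately record homozygous offspring and heterozygous parents.

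Graph the first two tallies against calls in the middle range, and favor the caller with lower curves. Order scaffolds using parent-consistent sites with Ho near 0.4–0.6, widened somewhat for your small brood.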